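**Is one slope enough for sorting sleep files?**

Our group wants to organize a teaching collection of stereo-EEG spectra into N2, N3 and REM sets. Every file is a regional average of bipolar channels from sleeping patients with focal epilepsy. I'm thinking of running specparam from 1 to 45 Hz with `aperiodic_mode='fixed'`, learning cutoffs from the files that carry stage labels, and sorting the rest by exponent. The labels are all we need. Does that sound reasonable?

**Best answer**

Spectra like yours come from oscillations riding on broadband activity that weakens as frequency rises, usually with a bend along the way. Fixed mode accounts for the peaks and draws a single log-log line through the remainder. Its exponent responds both to how sharply power falls and to where the bend lies, and it differs among N2, N3 and REM.

People get caught when they select knee mode and keep sorting by the output called "exponent." That model gives the bend a parameter of its own, and its exponent comes out nearly equal in those three stages. Anyone using it should compare knee frequency and quote both models' exponents alongside.

You have chosen `'fixed'`, and you only want sleep labels. For that purpose your exponent performs about as well as knee frequency, so the plan is sound as written. Fit each file over 1–45 Hz, read off the exponent, set your cutoffs from the labeled files, and sort the collection.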